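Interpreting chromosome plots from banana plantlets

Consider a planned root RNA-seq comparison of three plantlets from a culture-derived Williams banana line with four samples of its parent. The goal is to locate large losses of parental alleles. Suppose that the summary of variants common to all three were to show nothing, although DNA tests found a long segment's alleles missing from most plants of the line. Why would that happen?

A summary of common variants drops a loss as soon as one sampled plantlet retains the alleles. Even a change carried by about nine plantlets in ten can disappear this way.

Replicates disagree like this because a cultured line can be genetically mixed. Its plantlets carry different losses, and individual plants can be chimeric, with an allele essentially gone from the roots yet present at a reduced level in leaves and stem. This much is established, for one chromosome of one triploid banana line. The losses are probably deletions of one chromosome copy's segment, although recombination has not been excluded. The procedure is the same for both.

Return to the unfiltered calls and select adequately covered sites heterozygous in every parent sample. For each plantlet in turn, plot the sites that have become homozygous. Retain clusters across neighboring genes that exceed what parent samples show against one another, even if only one plantlet has them. Then measure prevalence in root DNA from about 50 plantlets, and genotype leaves, stem, rhizome and roots from three plants beside parent controls.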